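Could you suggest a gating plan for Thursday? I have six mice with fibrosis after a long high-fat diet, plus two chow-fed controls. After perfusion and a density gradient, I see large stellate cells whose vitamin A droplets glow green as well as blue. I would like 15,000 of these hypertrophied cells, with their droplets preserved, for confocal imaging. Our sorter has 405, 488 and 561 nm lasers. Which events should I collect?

The usual choice is the most granular green events, since droplets scatter light. However, those mostly leave the sorter opaque, glowing throughout the cytoplasm without distinct droplets, and they still pass a fluorescence purity check. Put an upper limit on side scatter.

Run a 100 µm nozzle at about 25 psi, excluding debris and doublets. Display linear side scatter, preferably from the 561 nm laser, against log green fluorescence (488 nm excitation, about 513/26 emission). A log scatter axis squeezes together the bands you must separate. Set the green floor above your chow controls and the dim population.

Test-sort the medium and high scatter bands, and inspect 100–200 cells from each by phase contrast and fluorescence. Place the limit where opaque cells start to dominate, and collect the medium band. Do this check yourself, because the boundary rests on limited evidence and preparations vary widely.

Expect only about half to be intact. For 15,000, sort at least 30,000 divided by your measured recovery, adjusting for your own count. Image visibly intact cells on Thursday itself.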